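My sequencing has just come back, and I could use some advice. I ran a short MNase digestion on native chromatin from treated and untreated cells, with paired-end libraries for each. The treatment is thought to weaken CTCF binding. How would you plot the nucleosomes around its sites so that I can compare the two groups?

Split the reads by length first. Bound CTCF sites can leave 122–137 bp pieces, which a typical mononucleosome filter partly counts as nucleosomes. Give those their own track, and draw the neighbouring nucleosomes from linker-bearing 162–188 bp pieces, skipping the familiar 147 bp class. Not every lab sees this pattern, so test the boundaries on a length-versus-position plot of your untreated cells. The central pieces may also include fragile nucleosomes. Before identifying them or claiming CTCF loss, get H3 ChIP at two digestion strengths and CTCF ChIP in both groups.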